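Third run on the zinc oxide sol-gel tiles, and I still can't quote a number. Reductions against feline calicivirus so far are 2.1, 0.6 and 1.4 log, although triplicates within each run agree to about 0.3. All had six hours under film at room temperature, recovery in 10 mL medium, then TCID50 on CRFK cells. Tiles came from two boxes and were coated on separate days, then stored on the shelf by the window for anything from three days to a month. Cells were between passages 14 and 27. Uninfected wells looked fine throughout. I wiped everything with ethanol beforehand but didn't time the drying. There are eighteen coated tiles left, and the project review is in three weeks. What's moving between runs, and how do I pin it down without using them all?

My best bet is the tiles' light and storage history. Zinc oxide is photoactive and changes with moisture, so the window shelf and varying light during contact could both matter. Coating day comes next, then residual ethanol, which could inflate the reduction. Cell passage is less likely, because it should shift treated and control titres together.

First, match your existing results to box, age and lighting, and compare untreated control titres. If those moved by a log or so, fix recovery or evaporation first. Put the remaining tiles somewhere dark and dry today.

Use six tiles this week, three from each box, giving each box two tiles under a fixed lamp and one in darkness, with matching uncoated controls. Allow 30 minutes' drying after ethanol, and use one virus stock and a narrow passage range. A large light effect implicates illumination, while a box difference implicates coating or age. Spike some virus-free tile washings too, using an offcut if possible, because leached zinc can interfere and uninfected wells won't reveal that.

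Then run four tiles on each of two days under fixed conditions, balanced across boxes, leaving four spare. If the boxes differ, report them separately and coat a fresh batch. For the review, show every run. For now, you can quote 0.6 to 2.1 log, averaging 1.4.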